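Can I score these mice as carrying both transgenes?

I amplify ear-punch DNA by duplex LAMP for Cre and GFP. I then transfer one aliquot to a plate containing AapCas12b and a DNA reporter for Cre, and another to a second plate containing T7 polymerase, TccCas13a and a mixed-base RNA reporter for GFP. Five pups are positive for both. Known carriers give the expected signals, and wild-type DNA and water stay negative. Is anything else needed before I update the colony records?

You can enter them as carrying both, provided that each reading exceeds your usual cutoff after you subtract that plate's background. Repeat borderline wells as you normally would.

The detail that decides this is your second plate. There is a known catch when these two enzymes detect their targets in one mixture: AapCas12b, once it finds its target, can chop up mixed-base RNA reporters. A Cre-only pup could then appear to have GFP as well. Findings on that vary between labs, so anyone combining the detection steps should check whether Cre target alone raises the RNA signal.

Your reactions share only the amplification, which contains no Cas enzyme. Cre amplicon does reach the GFP plate, but there is no AapCas12b there for it to activate. That source of false positives is therefore absent, and your carriers, wild-type DNA and water cover the routine concerns.

There is no reason to buy HheCas13a or switch to a poly(U) reporter for this workflow. Update the records and genotype the next litter the same way.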